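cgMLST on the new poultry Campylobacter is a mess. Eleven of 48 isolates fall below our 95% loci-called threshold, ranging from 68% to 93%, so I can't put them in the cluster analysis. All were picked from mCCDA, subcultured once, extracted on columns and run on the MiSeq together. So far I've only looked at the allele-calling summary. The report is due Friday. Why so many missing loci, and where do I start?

My best bet is low coverage leaving fragmented assemblies, especially with Nextera XT, which underrepresents AT-rich regions. Next are mixed cultures, which easily survive one subculture from mCCDA, then a species your scheme doesn't cover.

Today, compare depth, QUAST statistics and Kraken2 results between the eleven and the passes. Expect about 1.6 to 1.8 Mb in under 100 contigs.

Depth below roughly 30x with many contigs calls for resequencing and pooling the reads. Good depth with an oversized assembly or mixed bases (check with ConFindr) suggests a mixture, which needs single-colony purification and fresh DNA. A clean assembly of another species, such as C. lari, needs another scheme. If everything looks normal, reassemble with Shovill and call alleles again.

Restreak all eleven now, since growth takes two days. If Friday comes first, report the 37 and list the rest as pending.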